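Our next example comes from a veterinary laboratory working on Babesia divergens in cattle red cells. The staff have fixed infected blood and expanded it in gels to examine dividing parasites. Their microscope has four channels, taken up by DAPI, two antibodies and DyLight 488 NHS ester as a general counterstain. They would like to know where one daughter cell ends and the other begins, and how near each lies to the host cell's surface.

What would you dissolve that dye in? You know that esters react with amines, so you probably chose plain PBS and left out albumin. But in expanded Plasmodium falciparum, that choice emphasises protein-dense organelles and gives poor boundaries. With 3% bovine serum albumin in the PBS, the same dye traces the red cell membrane, the parasite plasma membrane and the nuclear envelope. You gain outlines without spending a channel.

The evidence is narrow, so for Babesia this needs testing. Cut one blocked gel in two. Stain both halves with 10 µg/mL dye for 2.5 hours, one in each diluent, then wash and re-expand. Remember that the albumin must accompany the dye, because blocking beforehand is insufficient.

Now examine single slices for a host outline, daughter boundaries and nuclear rims. Judge how clearly the edges stand out, whatever the overall brightness. If rims appear, try subtracting this channel from DAPI to separate adjacent nuclei, checking that their interiors survive. And please don't call it a lipid stain, because the mechanism is unknown.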